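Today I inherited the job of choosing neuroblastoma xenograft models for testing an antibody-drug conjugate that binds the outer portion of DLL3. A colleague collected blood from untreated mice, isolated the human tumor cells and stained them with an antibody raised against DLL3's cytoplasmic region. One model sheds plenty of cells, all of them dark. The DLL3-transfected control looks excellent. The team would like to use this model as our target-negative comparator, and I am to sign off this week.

What would I conclude if this comparator shrank on treatment? I would probably blame nonspecific payload toxicity, and I could be wrong. A tumor that splices DLL3's tail differently might be invisible to our antibody and still bind the conjugate. The transfected control makes whichever form we gave it, so it cannot warn me. Support for this mechanism is slim, but testing it is cheaper than misreading the whole experiment.

The model's record will therefore say "cytoplasmic epitope not detected" until I have two more results. First, I need intact tumor cells from untreated mice stained with a validated reagent matching the conjugate's epitope. Second, I need RT-PCR across the tail-encoding region, using human-specific primers, with the products sequenced beside those from a model that stains positive. A gene-level expression value will not tell me which tail is made.

If the surface lights up and the tail is spliced differently, I will choose another comparator. If neither domain stains and there is little transcript, I can sign off on low expression in the sampled cells.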